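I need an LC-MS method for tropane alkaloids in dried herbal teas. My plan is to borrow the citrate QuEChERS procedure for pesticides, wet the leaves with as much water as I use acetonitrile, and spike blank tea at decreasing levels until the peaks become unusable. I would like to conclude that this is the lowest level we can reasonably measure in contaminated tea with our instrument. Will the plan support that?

Above all, I need to try the extraction without water. Tropane spikes in dried herbal tea give smaller peaks with the half-water mixture than with acetonitrile alone, and a 30-minute shake won't make up the difference. My plan could have me blaming the instrument for a limit set by my preparation.

I'll start from the dry green tea conditions and copy them as a whole before adjusting anything. That means 2.5 g of tea in 20 mL of acetonitrile, vortexed for 1 minute and shaken for 30. Next I add 1 g of magnesium sulfate, 0.25 g of sodium chloride, 0.25 g of trisodium citrate dihydrate and 0.12 g of disodium hydrogen citrate sesquihydrate. I vortex, centrifuge, clean up with PSA and magnesium sulfate, and concentrate twentyfold into methanol. I expect bigger spike peaks, though recovery may still be incomplete.

Alongside it I'll run a wetted version with the same acetonitrile volume, salts and shaking. Each version needs two sets of blank tea, one spiked before extraction and one spiked equivalently in the final extract. I'll use raw areas, because an internal standard could cancel the very differences I want to see.

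If the before-to-after ratio drops with water, I'm losing extra alkaloid during preparation. If the final-extract spikes shrink with water, I have extra suppression. If neither happens, water costs no spike signal in my tea.

My conclusion is also about contaminated tea, and no spike series can show whether alkaloid comes out of plant fragments. I need a naturally contaminated batch, well mixed and extracted both ways, with each extract read against standards in the matching matrix.

So I'll make dry extraction the default, switch only if these comparisons favor water, and run the decreasing spike series on whichever preparation I keep.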